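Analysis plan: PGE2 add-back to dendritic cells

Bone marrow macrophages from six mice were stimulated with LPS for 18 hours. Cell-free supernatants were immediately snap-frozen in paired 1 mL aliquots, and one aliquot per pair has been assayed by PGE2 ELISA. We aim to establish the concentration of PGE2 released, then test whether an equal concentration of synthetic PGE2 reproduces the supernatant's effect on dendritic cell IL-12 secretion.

The dose will come from isotope-dilution LC-MS/MS. ELISA can overestimate PGE2 in these supernatants, probably by detecting other cyclooxygenase products, even when dilution linearity and spike recovery are acceptable.

Each reserved aliquot will receive 2.5 ng PGE2-d4 before extraction with acidified isopropanol and hexane, then hexane, then chloroform and methanol. Pooled organic layers will be dried and redissolved in 100 µL methanol. Following C18 separation, we will monitor m/z 351.2→271.1 (PGE2) and 355.2→275.1 (PGE2-d4) in negative mode. Authentic standards must demonstrate separation from PGD2, which shares the PGE2 transition. Peaks will require a signal-to-noise ratio of at least five and seven or more points. Medium blanks and known spikes will accompany the batch.

PGE2/PGE2-d4 area ratios will be converted to nanograms with a concurrent standard curve and divided by original sample volume (1 ng/mL = 2.84 nM).

Because evidence for the bias is mixed across laboratories, we will calculate ELISA/LC-MS/MS ratios for every pair. Unless these are near one, ELISA will serve only as a relative prostaglandin readout.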